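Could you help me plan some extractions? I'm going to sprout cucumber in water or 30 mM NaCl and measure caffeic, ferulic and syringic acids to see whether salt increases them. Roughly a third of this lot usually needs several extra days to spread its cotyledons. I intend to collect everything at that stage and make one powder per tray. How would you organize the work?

Before combining anything, run a pilot that measures the quick and slow sprouts separately. In melon, sprouts reaching the same stage a week apart differ severalfold in phenolic acids and can respond differently to salt. Salt can also alter a mixed powder just by increasing the slow fraction. Whether cucumber does this needs checking.

Sow four water trays and four at 30 mM. Take both groups at full cotyledon expansion, recording numbers, weights and dates. Measure your three acids per unit dry mass in all sixteen samples. Then compare the groups' concentrations and their responses to salt. This will reveal a mismatch without explaining it.

If both comparisons agree within a margin too small to matter, make one powder per tray for this lot and dose.

If either difference could change your conclusion, or the peaks are too weak or variable to judge, keep two powders per tray. That doubles the extractions for a gain not yet measured against pooling. In that case, fit cohort, salt and their interaction, allow for tray, and report each cohort's response, share and harvest day.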